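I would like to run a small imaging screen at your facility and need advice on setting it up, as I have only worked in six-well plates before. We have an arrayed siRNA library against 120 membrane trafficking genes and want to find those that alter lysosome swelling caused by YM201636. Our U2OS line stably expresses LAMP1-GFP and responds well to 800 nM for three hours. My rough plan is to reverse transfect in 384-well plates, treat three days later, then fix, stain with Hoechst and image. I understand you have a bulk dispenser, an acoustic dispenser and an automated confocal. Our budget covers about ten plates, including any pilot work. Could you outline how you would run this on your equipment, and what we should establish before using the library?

I would allocate two plates to pilots, three to independent screening replicates, and five to confirmation and repeats.

- First, test 500 to 1,000 cells and 0.05 to 0.1 µL RNAiMAX per well. Titrate YM201636 on transfected cells, washed as below, choosing a submaximal dose to reveal changes in both directions.
- Include scattered non-targeting controls, PLK1 siRNA for transfection efficiency, and bafilomycin A1 to suppress swelling. Aim for a Z′ near 0.5 or better.
- Spot siRNA acoustically (10 nM final), then bulk dispense lipid and cells to 50 µL, avoiding edge wells. Give each gene drug and DMSO wells.
- At 72 hours, gently wash all wells at least three times with complete medium, since leftover transfection reagent can precipitate YM201636. Dose acoustically into fresh medium, and fix three hours later in 4% formaldehyde.
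- Image nine fields at 40x, measuring LAMP1 vesicle size and cell count.

Check during the pilot that cells withstand washing, mock-transfected and untransfected cells swell equally, and vacuoles survive fixation. Confirm hits with independent siRNAs.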